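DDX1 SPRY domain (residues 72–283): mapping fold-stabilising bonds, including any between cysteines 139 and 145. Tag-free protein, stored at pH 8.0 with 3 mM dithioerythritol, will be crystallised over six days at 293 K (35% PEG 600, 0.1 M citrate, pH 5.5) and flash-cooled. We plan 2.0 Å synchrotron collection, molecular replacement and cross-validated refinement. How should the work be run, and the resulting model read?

The cysteines will probably enter the drop reduced, since DDX1 is an intracellular protein stored with dithioerythritol. The reductant can oxidise over six days, but pH 5.5 greatly slows thiol oxidation, so a new disulfide is unlikely.

X-rays can break disulfides, which could make a bonded pair appear free. However, that requires a bond to have existed and to be almost wholly lost, with the sulfurs moving well apart. An ordinary cryogenic dataset, at roughly a few megagrays, usually leaves partial damage, seen as stretched or residual bridging density. Comparing early and late images provides an easy check.

The work can proceed as planned, collecting near 100 K at modest dose and refining without an imposed disulfide restraint. At 2.0 Å, an omit map should readily distinguish bonded sulfurs, about 2.05 Å apart with continuous density, from free ones separated by roughly 3.5 Å or more. The likeliest result is two free thiols, which can be accepted as such, with the fold held by its hydrophobic core, β-sheet hydrogen bonds and salt bridges. Those contacts are inferred from geometry, and measuring their individual contributions to stability would require mutants.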